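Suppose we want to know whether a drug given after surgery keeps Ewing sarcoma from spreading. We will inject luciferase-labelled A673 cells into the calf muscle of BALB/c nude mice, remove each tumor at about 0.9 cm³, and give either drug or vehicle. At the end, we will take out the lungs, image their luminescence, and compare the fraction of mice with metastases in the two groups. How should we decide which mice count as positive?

Fix and section every lung, stain with hematoxylin and eosin, and make the call under the microscope. That includes the lungs that look healthy and give no light.

Here is why. When A673 tumors are grown in the muscle of BALB/c nudes and then removed, roughly half of untreated mice have microscopic lung metastases that imaging misses. Trust the camera and you will call those mice clear, leaving your drug with nothing to improve on. You may have seen pictures of glowing A673 lungs from athymic nudes. In that host, a similar fraction of mice develop metastases, but the lesions are larger and show up in the excised organ.

Results differ between labs, so start with about ten untreated mice of your own. Confirm that the cells glow, image the excised lungs, and section them all. Imaging earns its place only if the two readouts agree and several lungs are positive, and even then you spot-check dark lungs, treated ones included. If dark lungs contain tumor, make the sections your primary endpoint.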